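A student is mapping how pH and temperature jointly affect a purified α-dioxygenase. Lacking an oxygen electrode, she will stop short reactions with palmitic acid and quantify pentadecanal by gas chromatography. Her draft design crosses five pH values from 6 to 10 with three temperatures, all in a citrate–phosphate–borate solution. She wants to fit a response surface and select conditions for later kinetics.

**Question 1. Why might the fitted optimum mislead her?**

Every vial contains phosphate, in which α-dioxygenases can lose most of their activity. Inhibition may vary with pH, so an enzyme that works over several units can appear to need one exact value. Measuring aldehyde offers no protection, because the reaction itself is slowed. Neither replication nor rescaling reliably removes this bias.

**Question 2. What should go into the vials?**

Each should receive a single 0.1 M buffer, titrated at its reaction temperature. Acetate serves pH 6, Tris–HCl covers 7–9, and glycine–NaOH covers 9–10. She should run both pH 9 buffers and keep their results distinct, since a difference there cannot come from pH. Acetate at 6 and Tris at 7 buffer weakly, so she should check pH before and after incubation.

**Question 3. Could she substitute HEPES or MOPS?**

She must test them first, as limited evidence implicates both, along with PIPES. She should add increasing amounts to a Tris reaction at pH 7, holding pH and ionic strength constant, and reject any that lowers the rate beyond replicate scatter.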